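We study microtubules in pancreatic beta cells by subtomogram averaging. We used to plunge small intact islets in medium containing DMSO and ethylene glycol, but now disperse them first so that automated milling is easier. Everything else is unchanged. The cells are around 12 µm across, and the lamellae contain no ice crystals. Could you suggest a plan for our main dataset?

Your specimen shrank to a single cell while its freezing medium stayed the same. It probably now contains more cryoprotectant than it needs. That makes protein stand out less from solvent and degrades alignment, yet the ice will look perfect.

Spend a session finding the lower limit before collecting. For orientation, isolated mouse blastomeres of about 35 µm vitrify with 2.33% of each agent, about a third of what intact embryos receive, while 1.75% leaves some crystalline ice. Your smaller cells may need less.

Prepare grids with 0%, 1%, 1.75%, 2.33% and 3.5% of each, alongside your current medium. Hold exposure time and blotting steady, and spread the cells out, because close neighbors are the hardest to freeze well. Mill through several cell interiors per condition and select the lowest concentration that is vitreous across repeat grids.

The gain from dose alone has not been established, so measure yours. Using similar lamella thickness and defocus, plot inverse squared resolution against the natural log of particle count. The slope is 2/B, and a smaller B means better data.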